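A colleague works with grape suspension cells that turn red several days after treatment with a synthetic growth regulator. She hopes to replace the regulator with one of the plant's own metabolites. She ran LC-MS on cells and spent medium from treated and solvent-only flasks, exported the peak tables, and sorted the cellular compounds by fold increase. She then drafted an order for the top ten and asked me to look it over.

A cell extract shows only what the cells have kept. An active metabolite can decline there because it is being released, yet be too dilute in the medium to reach the peak table. Her list would omit it, while favoring large responses that may have nothing to do with pigment.

I advised holding the order for a small targeted run with solvent, the regulator, and a related compound that reaches the cells but leaves them pale. She should sample before color appears and keep significant changes in either direction. Using ANOVA and Tukey's test, she should put first the metabolites for which the regulator differs from both controls while the controls resemble each other. This matters more than fold change.

Next she should integrate each candidate in the raw medium files by mass and retention time, with no intensity cutoff. A rise earns promotion, but absence does not disqualify. She can then test those exact compounds across doses for pigment and viability. Support for this ranking is thin, and many decreases merely reflect consumption, so the feeding test decides.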